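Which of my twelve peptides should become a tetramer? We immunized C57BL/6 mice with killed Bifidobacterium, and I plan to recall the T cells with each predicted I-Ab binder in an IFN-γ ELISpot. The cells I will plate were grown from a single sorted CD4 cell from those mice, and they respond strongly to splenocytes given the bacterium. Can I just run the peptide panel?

Yes, run the panel as planned. Screens after bacterial immunization can miss epitopes when a mixed T cell population contains very few responders to each, and that is when priming with peptides helps. Your cells are an expanded clone, so they share one specificity, and their bacterial response already shows natural presentation.

Plate them with presenting cells and each peptide, including medium, irrelevant-peptide and bacterial controls. Confirm any hit by titration, then make its tetramer. If only the bacteria stimulate, the clone's epitope is probably outside your twelve.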